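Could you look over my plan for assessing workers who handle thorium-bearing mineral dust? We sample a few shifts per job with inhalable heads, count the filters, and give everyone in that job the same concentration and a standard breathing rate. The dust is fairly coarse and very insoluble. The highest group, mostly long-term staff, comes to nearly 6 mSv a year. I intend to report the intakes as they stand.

Your highest doses rest entirely on shared averages of coarse dust, so they could be severalfold low. Verify sampler efficiency at your particle size, sample those workers individually, and check how hard they breathe.

Then test the estimates against their bodies. After confirming detectability, obtain repeated 24-hour urine measurements by ICP-MS and, where feasible, lung counts. Subtract background from unexposed controls. Divide by the ICRP Type S prediction for 1 Bq/day over each employment history to obtain daily intake.

Compare air estimates covering the same period. Where disagreement persists, investigate and reassess that worker before reporting.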